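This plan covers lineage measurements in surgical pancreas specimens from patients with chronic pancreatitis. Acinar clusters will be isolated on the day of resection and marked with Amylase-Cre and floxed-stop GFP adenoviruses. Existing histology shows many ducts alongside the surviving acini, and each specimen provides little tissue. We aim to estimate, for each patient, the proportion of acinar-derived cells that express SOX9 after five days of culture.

Fresh clusters will receive both vectors at MOI 100 each overnight at 4°C, followed by washing and five days at 37°C. Conventional warm exposure would shrink our labelled sample, because Amylase promoter activity declines while the vectors are arriving. Low temperature maintains acinar differentiation through a long, effective exposure, and rewarming allows Cre expression. We will report the SOX9-positive share of GFP-positive cells. The benefit is unconfirmed in diseased tissue, so the first adequate specimen will be divided to compare labelling after cold and warm overnight exposure.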